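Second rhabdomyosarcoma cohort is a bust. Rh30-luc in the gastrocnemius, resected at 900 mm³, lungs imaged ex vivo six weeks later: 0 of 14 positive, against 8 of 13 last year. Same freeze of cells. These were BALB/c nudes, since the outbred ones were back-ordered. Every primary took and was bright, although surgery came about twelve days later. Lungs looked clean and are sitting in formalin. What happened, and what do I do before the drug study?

The strain switch is my best bet. Your slower primaries suggest a more resistant host, where metastases can be just as frequent but too small to see or image, even ex vivo. This varies between labs and may not hold for Rh30, so check:

- Step-section all 14 sets of lungs and stain for human mitochondria or myogenin, with last year's positives as controls. Tiny deposits suggest poor outgrowth, which longer follow-up may not fix. Lungs still empty on further levels suggest failed seeding, so change host.
- Substantial deposits would implicate imaging, so check your luciferin and time from dissection to scan.
- Test the cells for mycoplasma, since cultures from one freeze can still differ.

Hold the drug study for the sections. If deposits are common, you can keep BALB/c nudes, scoring and powering on histological incidence. Detecting a halving from 60% takes about 42 per arm.

If you need imaging or a different host, pilot five or six of the original outbred nudes from the same supplier. If the back-order drags on, pilot NSG, imaging earlier because spread may be faster.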